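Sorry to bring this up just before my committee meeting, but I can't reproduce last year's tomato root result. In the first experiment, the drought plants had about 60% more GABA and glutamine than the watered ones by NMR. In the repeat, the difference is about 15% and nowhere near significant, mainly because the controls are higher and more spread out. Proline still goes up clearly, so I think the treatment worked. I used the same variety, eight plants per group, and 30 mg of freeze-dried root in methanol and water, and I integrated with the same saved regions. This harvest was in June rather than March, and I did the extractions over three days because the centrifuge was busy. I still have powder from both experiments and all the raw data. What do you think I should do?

My best bet is that the June controls really were different, but I'd check the spectra and re-extract both sets of powder before growing anything. There are three causes worth considering, likeliest first.

- Growth or harvest conditions changed. Warm, wet pots run short of oxygen, which raises root GABA, as can a few minutes of handling before freezing. Glutamine varies with nitrogen supply and time of day. High alanine in the high-GABA controls would support low oxygen.
- The extraction days differed. Rehydrated powder can make GABA from glutamate if enzyme activity survives while tubes wait. That explains the glutamine less well, since it tends to degrade.
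- The saved regions no longer fit. Small pH or baseline changes can bring neighbouring signals into an integral.

Today, plot the values by extraction day and harvest order, and check whether the controls were mostly extracted together. Overlay both experiments with identical processing, looking at GABA near 2.29 and 3.01 ppm and glutamine near 2.45 ppm. Normalise to your internal standard and dry mass, since drought-induced sugars can distort total area.

Next, re-extract all 32 powders in one randomised batch with the centrifuge booked. If time is short, use four per group from each experiment, including high and low June controls.

If the June controls come down and tighten up, extraction was responsible, and you can replace that dataset with a complete rerun. If both results hold, the difference arose before extraction. Then repeat the experiment with free-draining pots, matched feeding and logged temperature, harvesting at a fixed hour, alternating groups and freezing each root in liquid nitrogen within a minute or so. If only the March effect disappears, consider storage as well as the original analysis.

For the committee, show both experiments as individual points with confidence intervals for the effects, which may overlap with eight plants per group. You can fairly say that proline replicated, GABA and glutamine are unconfirmed, and you have a direct test planned.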